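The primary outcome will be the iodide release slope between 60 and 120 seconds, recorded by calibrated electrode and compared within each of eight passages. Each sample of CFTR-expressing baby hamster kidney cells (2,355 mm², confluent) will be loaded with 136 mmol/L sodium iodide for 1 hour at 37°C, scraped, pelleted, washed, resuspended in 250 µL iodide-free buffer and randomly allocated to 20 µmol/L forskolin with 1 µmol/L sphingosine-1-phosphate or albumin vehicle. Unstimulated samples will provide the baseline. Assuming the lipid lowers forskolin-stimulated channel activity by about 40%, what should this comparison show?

The slope depends on both channel activity and the amount of iodide held in intact cells, so variable losses during scraping could alter individual readings. To imitate or hide a lipid effect, however, those losses would have to fall consistently on one group. Samples start from equal confluent areas and are randomised only after scraping, washing and resuspension, so treatment cannot influence their recovery. Differences in load will add scatter without favouring either arm, and comparison within eight passages removes shared variation in growth and loading.

We will subtract each passage's unstimulated slope and report the paired lipid-to-vehicle ratio with its 95% confidence interval. The raw slopes will differ somewhat less because both include basal efflux. For illustration, if forskolin raises the slope from 1 to 6 units, the lipid should bring it to about 4, a fall of one third.

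The comparison should therefore show slower iodide release with sphingosine-1-phosphate, at roughly 60% of the vehicle response after baseline subtraction, which will be read as reduced forskolin-stimulated CFTR activity.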